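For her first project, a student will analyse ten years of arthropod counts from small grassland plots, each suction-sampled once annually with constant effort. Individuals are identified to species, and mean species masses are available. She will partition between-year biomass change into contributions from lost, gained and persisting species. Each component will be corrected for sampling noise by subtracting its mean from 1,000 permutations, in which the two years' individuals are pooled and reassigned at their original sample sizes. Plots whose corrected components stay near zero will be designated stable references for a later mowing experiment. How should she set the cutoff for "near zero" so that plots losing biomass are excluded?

A cutoff can exclude declining plots only if biomass loss survives the correction. The first step is therefore to work out what the permutations subtract.

Consider a hypothetical plot that falls from 200 individuals to 100, with unchanged species proportions and a mean mass of 2 mg. Biomass falls from 400 to 200 mg. Each permutation again assigns 200 individuals to the first year and 100 to the second, so the mean permuted change is also −200 mg. The smaller sample also misses rare species in both the real and the shuffled data. All three corrected components are consequently near zero, although half the biomass has gone.

In general, the subtracted total equals the change in count multiplied by the pooled mean individual mass. What remains reflects shifts in composition. That would be useful if sample sizes differed because of effort, but effort here is constant, so the counts carry the very decline she needs to detect. More permutations would only estimate the same subtraction more precisely, and a tighter cutoff would still admit the example plot.

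Raw changes have their own weakness, since weather, patchiness and a few heavy individuals can make a single annual sample noisy. That calls for using all ten years and allowing for uncertainty. Simply requiring a nonsignificant trend would favour the noisiest plots. Errors in species mean masses matter less, because they cannot conceal a proportional decline across species.

She should therefore select references from the trend in uncorrected total biomass, accepting a plot only when its confidence interval lies within a biologically tolerable range chosen beforehand, such as ±20% over the decade. Few plots may qualify with such sparse sampling. The corrected components can still describe compositional change, but no cutoff on them removes the risk of designating a steeply declining plot as stable.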